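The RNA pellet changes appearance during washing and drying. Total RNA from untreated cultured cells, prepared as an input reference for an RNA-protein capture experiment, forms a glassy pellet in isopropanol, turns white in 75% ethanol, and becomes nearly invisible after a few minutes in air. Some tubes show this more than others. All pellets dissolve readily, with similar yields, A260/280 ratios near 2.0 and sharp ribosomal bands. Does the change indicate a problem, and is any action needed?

No, this is normal, and no action is needed. Pellets that dissolve readily and give consistent yields, ratios near 2.0 and sharp ribosomal bands are suitable for your input reference.

A pellet's appearance depends on how it scatters light, which changes as solvent is exchanged and evaporates. Small differences in compactness, residual salt and remaining liquid explain the variation between tubes.

Keep air-drying for just a few minutes, since overdried RNA is harder to dissolve. Spin with the hinges facing outward so you know where to add water once the pellet disappears, then store aliquots at −80°C and carry on with the capture.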